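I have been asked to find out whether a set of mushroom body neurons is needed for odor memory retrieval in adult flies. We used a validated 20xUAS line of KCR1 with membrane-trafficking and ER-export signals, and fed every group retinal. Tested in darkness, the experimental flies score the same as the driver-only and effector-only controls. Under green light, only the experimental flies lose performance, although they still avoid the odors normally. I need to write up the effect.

Can I use the unlit flies as my reference? Strong expression of an opsin with these signals sometimes disturbs behavior before activation, which is why I would start Aion at 5xUAS. An abnormal dark score would send me looking for stray light and then for a weaker line. But 20xUAS is the established starting point for KCR1, and our unlit flies already match both genetic controls. Nothing needs rebuilding. I will compare lit with unlit scores, set that change against the controls, and report that these neurons contribute to retrieval.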